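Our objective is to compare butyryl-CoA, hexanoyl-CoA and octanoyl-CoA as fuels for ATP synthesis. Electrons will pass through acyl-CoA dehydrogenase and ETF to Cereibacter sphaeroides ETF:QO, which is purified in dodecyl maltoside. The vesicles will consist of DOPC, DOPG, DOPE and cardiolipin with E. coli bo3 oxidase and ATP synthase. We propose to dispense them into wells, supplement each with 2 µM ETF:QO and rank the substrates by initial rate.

The supplementation step will be replaced, because it would leave nothing meaningful to rank. At about 0.5 µM and beyond, ETF:QO added to ready-made vesicles compromises ATP synthesis while electron transfer continues, and in practice acyl-CoA then yields no ATP. The success of directly added NDH-2 at 1 µM does not carry over.

Only co-reconstituted vesicles, which do make ATP from acyl-CoA, will enter the analysis. The four lipids will be mixed 60:20:10:10 by weight, as listed, with 15 nmol ubiquinone-10 per mg. After 10 minutes on ice with 0.5% sodium cholate, 400 µL of 10 mg/mL liposomes will get 207 µg synthase, next 35 µg oxidase and lastly 119 µg ETF:QO. We will incubate in 500 µL (15 minutes, 4 °C), desalt in the cold, pellet (one hour, 100,000 × g) and recover in 200 µL.

Yields near 1% of theoretical will not be grounds for exclusion. Substrates will be ranked within each batch by ATP formation rate, after subtraction of matched wells containing 100 µg/mL gramicidin A.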